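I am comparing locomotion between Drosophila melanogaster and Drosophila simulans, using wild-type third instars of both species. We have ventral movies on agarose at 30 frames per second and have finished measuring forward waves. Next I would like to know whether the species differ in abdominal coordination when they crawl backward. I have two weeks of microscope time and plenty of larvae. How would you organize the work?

Spend the first days getting sustained reversals. Undisturbed melanogaster larvae seldom string together more than two backward waves, and a touch acts only briefly, so your existing protocol will supply too few cycles.

Separate one filament from dental floss, loop it around the thorax, and draw it in until it indents the body without breaking the cuticle. Cut the ends short and leave the tie in place. In melanogaster, expect bouts of 3–10 backward waves, with abdominal phasing like that of the isolated nervous system.

I cannot promise that simulans responds alike, so try several first. Tighten slightly if they only go forward, and replace any that stop making waves, tying the next more gently.

Then tie both species the same way and alternate them during filming. Retain straight bouts of three waves or more, obtain each segment's phase from its coherence with A7, and fit unwrapped phase against segment number. Compare slopes with larvae as the replicates. Your conclusion will concern constriction-induced crawling and cannot tell you how often either species naturally reverses.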